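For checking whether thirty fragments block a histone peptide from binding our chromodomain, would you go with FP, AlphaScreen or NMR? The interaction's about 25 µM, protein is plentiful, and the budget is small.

I'd go with NMR, using 15N HSQC spectra, provided you can get a day or two of affordable instrument time. Fragments often bind in the high micromolar to millimolar range, where NMR is dependable and optical assays are prone to artifacts. Chromodomains are small enough to give good spectra, and 15N labeling in E. coli is inexpensive.

1. Prepare 50 to 100 µM labeled protein in 20 mM phosphate at pH 6.5 to 7, with 100 mM NaCl and 5 to 10% D2O. Allow about 10 to 15 mg for the project.
2. Record references with DMSO alone and with saturating, appropriately methylated peptide. The peptide marks the peaks that report on its site, so you don't need assignments.
3. Test each fragment at 1 mM, keeping DMSO matched at 1 to 2%. Expect roughly 15 to 30 minutes per spectrum on a cryoprobe. Pools of three to five save time if few fragments bind.
4. Titrate anything that moves the peptide-sensitive peaks to estimate its Kd.
5. Confirm competition by adding each hit to about 50 µM each of protein and peptide, which gives half occupancy. Look for loss of the peptide-bound signature or sharpening of the peptide's proton signals, since nearby binding alone doesn't prove blocking.

Check the pH after adding fragments, because acids and amines at these concentrations can cause convincing false shifts.

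FP is the better choice if NMR time is costly or you already have a fluorescent peptide. Use about 50 nM tracer with 20 to 25 µM protein and 0.01% Tween 20, and titrate fragments up to 2 mM where soluble. Check first that unlabeled peptide displaces the tracer and that the window is at least 50 mP, and watch total intensity for interference.

I'd skip AlphaScreen here. It handles weak interactions and saves protein, but the beads are expensive and concentrated fragments often disrupt the signal.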